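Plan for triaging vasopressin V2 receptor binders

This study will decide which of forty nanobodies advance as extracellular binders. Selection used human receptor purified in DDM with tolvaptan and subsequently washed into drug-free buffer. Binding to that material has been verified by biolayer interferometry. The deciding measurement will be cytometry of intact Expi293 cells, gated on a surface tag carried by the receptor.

Score each clone under vehicle, tolvaptan, vasopressin, and two additional, dissimilar antagonists, and advance it if any condition is positive. Vehicle alone could miss extracellular clones that require a bound drug, most plausibly tolvaptan despite its removal.

Maintain saturation, typically 5 µM, until acquisition ends. Define a positive as fivefold above receptor-negative cells exposed to the same compound. Clones failing everywhere stay unassigned and proceed to permeabilized staining. Because the frequency of drug dependence across receptors is unknown, report the vehicle-only count beside the count from the full panel.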